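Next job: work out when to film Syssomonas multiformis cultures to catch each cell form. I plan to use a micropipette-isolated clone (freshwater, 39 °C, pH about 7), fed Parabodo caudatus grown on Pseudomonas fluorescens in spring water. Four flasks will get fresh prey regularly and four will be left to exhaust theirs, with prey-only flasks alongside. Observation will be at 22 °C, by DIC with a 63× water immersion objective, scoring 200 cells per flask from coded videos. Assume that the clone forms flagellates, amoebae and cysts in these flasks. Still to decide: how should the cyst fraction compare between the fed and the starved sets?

Syssomonas feeds on other flagellates, and its cysts are resting stages that let it wait out poor conditions. Regular additions of Parabodo should keep most cells active and dividing, whereas running out of prey should halt growth and favour encystment.

Could keeping a clone from 39 °C water at 22 °C, in spring water, hide forms or skew their frequencies? It could shift the absolute proportions and the pace of change. To spoil this comparison, though, it would have to prevent encystment or drive nearly every cell into it regardless of food. We are taking it that all three forms occur here, and both sets share the same temperature and medium, so prey supply remains the difference being tested.

Expect a higher cyst fraction in the starved flasks, with the gap opening after prey become scarce. Compare the four flask values per set at matched times. Film flagellates and amoebae while prey are plentiful, and film the starved flasks from prey depletion through the following days to catch cysts.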